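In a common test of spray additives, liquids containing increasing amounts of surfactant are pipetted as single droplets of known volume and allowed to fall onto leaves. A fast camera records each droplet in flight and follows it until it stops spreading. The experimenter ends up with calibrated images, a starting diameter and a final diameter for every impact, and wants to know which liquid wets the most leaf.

Most people would begin with β = D/D₀, the final diameter over the starting diameter, to cancel differences in size. To see when that fails, consider what sets D₀.

The pipette delivers a liquid volume V, which alone would form a sphere of diameter Dₗ = (6V/π)^(1/3). A surfactant solution may also enclose bubbles. If air makes up a fraction φ of the droplet, the total volume is V/(1 − φ), and the camera sees

D₀ = Dₗ/(1 − φ)^(1/3).

Substitution gives

β = (D/Dₗ) × (1 − φ)^(1/3).

The first factor describes spreading. The second is a penalty for carrying air, worth about a tenth when φ is one-quarter. If φ grows with concentration, β can decline while the footprint expands, and averaging more droplets will not help. The remedy is to keep the footprint and remove the penalty.

1. Hold liquid volume and release height constant, because size and speed alter the effect of concentration.
2. Measure the wetted area A at a shared time after settling, ideally from overhead. From the side, approximate it as πD²/4.
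3. Rank the liquids by A, and report what each increase in concentration adds. For a dimensionless value, use √(4A/π)/Dₗ.
4. Examine the airborne frames. Where D₀ exceeds Dₗ by more than the scatter of surfactant-free controls, estimate φ = 1 − (Dₗ/D₀)³. If no bubbles are visible, weigh a batch to check V.
5. Plot D₀, bubble frequency, A and β against concentration, then rank again without the bubbly droplets, which can burst as films and cover extra leaf.

Old ratios can be converted to footprints only with each droplet's own D₀, since multiplying by Dₗ leaves the penalty intact. When the two diameters agree, β needs no repair.

The geometry is firm, but the link between bubbles and concentration rests on limited, qualitative observation, so confirm it in your images. The ranking need not carry over to nozzle sprays.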